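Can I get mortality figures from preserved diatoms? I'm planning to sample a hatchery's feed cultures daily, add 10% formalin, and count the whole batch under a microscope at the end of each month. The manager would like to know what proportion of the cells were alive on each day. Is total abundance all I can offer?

Your cells are diatoms, and that matters. Formalin needn't erase viability information: coral symbionts fixed alive in 10% formalin stay brown in trypan blue, while previously dead ones turn blue. For diatoms and month-long storage, check first. Split healthy cells, killed cells, a 50:50 mixture and one fresh hatchery sample. Stain half of each unfixed and half after your fixation and storage, using 0.16% dye for five minutes. If controls separate and halves agree, report unstained/(unstained + blue). Otherwise, measure viability fresh and use preserved bottles only for total or intact counts.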